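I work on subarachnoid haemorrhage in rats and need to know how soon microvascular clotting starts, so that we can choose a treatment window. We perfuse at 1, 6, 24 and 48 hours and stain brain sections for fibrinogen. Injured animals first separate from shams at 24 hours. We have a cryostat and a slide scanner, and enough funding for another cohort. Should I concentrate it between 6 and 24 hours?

Keep the early times, and spend that cohort on unperfused brains. Your present series shows when deposits can survive a flush. If the first coagula drift or attach loosely, they could be present much sooner and disappear during collection. Neither closer spacing nor perfused shams would reveal them.

At each time, decapitate injured and sham rats under deep anaesthesia, without heparin. Promptly remove and halve each brain, immerse it in cold 4% paraformaldehyde for about 24 hours, and cryoprotect. Pilot this first, because it is a reasoned adaptation from limited mouse work, and larger rat brains may need thinner pieces to fix properly.

Retained plasma will stain for fibrinogen, so switch from total stained area to discrete aggregates confirmed with a fibrin-specific or platelet marker. Set thresholds on unperfused shams with the same delay to fixation, which accounts for post-mortem clotting.

Compare each preparation with its own shams, using rats as replicates. An early excess seen only without perfusion points to washout. Report first coagula and first flush-resistant deposits separately, and go earlier if the one-hour group is positive.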